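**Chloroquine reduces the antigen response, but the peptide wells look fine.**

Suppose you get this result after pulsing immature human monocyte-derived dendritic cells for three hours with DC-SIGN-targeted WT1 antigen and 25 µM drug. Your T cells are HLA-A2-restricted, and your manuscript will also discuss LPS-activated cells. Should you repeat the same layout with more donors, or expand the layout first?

Expand it first, because more donors cannot supply a missing control.

**Check the cell surface.** Chloroquine can decrease HLA-A2 in these cells without changing the peptide response. Support is limited to this exposure, and any effect on presentation is unproven. Stain HLA-A2 and viability in drug and vehicle wells with identical timing and activation.

**Check the activated state.** LPS can turn presentation of a DC-SIGN-targeted antigen from proteasome-independent to proteasome-dependent. To see whether yours changes, pulse with and without 100 ng/ml LPS. Include wells given 0.25 µM epoxomicin from 30 minutes beforehand until the wash that precedes T cell addition.

**Follow up weaker staining.** As a first attempt, lower the peptide to a subsaturating dose that reproduces the antigen response, then retest chloroquine.

**Decide for each state.** Accept a processing effect when HLA-A2, viability and peptide responses are unaffected. If HLA-A2 alone decreases among these controls, favor processing and confirm it by another approach. If the low-dose peptide response decreases too, write "chloroquine-sensitive" and make no route claim from that drug.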